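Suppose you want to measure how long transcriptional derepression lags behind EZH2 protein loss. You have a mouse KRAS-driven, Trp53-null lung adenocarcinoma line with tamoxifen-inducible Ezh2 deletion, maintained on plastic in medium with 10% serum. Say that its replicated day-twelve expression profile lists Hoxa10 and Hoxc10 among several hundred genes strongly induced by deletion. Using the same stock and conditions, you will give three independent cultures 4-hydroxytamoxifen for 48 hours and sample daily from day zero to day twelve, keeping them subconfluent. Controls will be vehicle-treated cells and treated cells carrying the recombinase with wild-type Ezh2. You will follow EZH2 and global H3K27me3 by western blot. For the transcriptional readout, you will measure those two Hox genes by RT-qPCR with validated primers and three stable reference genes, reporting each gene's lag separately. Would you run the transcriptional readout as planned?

Everything in this readout depends on the two genes actually responding. Losing H3K27me3 only permits transcription, and many Polycomb targets stay silent because the cell lacks the activators they need. Hox genes chosen on reputation would therefore worry me. These two, however, were strongly induced in replicated profiles of this very stock, on the same plastic and in the same serum. I have good reason to expect both to rise within my twelve days.

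Could something besides EZH2 loss set the timing? Tamoxifen and recombinase activity can stress cells, but the treated cells with wild-type Ezh2 experience both, while the vehicle cultures reveal drift with time and passaging. Growth matters because H3K27me3 is lost largely by dilution as cells divide. Keeping the cultures subconfluent prevents crowding from stalling that process. If deletion itself slows division, or EZH1 maintains some methylation, the resulting delay belongs to the lag I want to measure.

Silent genes may start below the detection limit, so the first measurable signal could come somewhat after the first transcription. With strong induction, validated primers and three stable references, I should still see enough of each rise to place it on the time course. RT-qPCR measures accumulated message, and daily sampling locates both that rise and the protein's fall only to about a day. That is adequate for a delay likely to span several divisions. Likewise, the global H3K27me3 blot won't tell me when these particular promoters lose the mark, but my clock starts at EZH2 loss, which I measure directly.

Two Hox genes cannot represent several hundred targets, and they may not agree with each other. Since I am reporting each lag separately, I need neither assumption. Sequencing every sample would answer a broader question at considerably greater cost.

I would run the readout as planned. I am confident that both genes will rise, and unsure on which days, which is what the experiment is there to find out.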